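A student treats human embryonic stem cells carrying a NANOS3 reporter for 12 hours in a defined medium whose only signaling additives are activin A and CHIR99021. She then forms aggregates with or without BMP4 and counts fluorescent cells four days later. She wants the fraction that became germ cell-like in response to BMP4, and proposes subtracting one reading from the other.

Write the positive fraction at dose d as F(d) = b + g(d), where b is background, assumed equal across conditions, and g is true induction. Subtraction gives F(d) − F(0) = g(d) − g(0), which recovers all induction only if g(0) is negligible.

That condition can fail when preinduction includes both BMP4 and a WNT agonist, where zero may even be the best dose. Her cells received no BMP4 before aggregation, so g(0) should be near zero. She can use the BMP4-free aggregates as negatives and subtract as proposed.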